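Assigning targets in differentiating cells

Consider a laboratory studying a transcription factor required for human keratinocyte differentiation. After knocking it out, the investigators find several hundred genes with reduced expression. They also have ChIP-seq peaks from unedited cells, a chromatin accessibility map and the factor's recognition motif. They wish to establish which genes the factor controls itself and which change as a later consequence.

Simply intersecting peaks with responsive genes can undercount direct targets, because some occupied sites are poorly recovered. For certain mammalian factors these lie mainly in closed chromatin, although their function is largely untested. In yeast, one factor's missed sites, about a third of its total, cluster near transcription starts.

Begin by consulting a second high-quality ChIP dataset. It may fill many gaps, but a site negative in both can still be bound. Next, scan every promoter, including the first transcribed bases, and classify the responsive genes.

| Promoter evidence | Assignment |
|---|---|
| Peak over motif | Likely direct |
| Motif without peak | Candidate direct |
| Neither | Likely indirect |

Candidates remain unconfirmed until tested, starting with proximal motifs. Where the motif contains adjacent pyrimidines, map UV-induced dimers in irradiated cells and irradiated naked DNA, using targeted capture for depth. Bound protein enhances or suppresses damage at characteristic positions, and this footprint should disappear in the knockout. It demonstrates occupancy, whereas motif mutation tests function.

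To learn where ChIP fails for this factor, compare accessibility and start-site distance between footprinted sites with and without peaks.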